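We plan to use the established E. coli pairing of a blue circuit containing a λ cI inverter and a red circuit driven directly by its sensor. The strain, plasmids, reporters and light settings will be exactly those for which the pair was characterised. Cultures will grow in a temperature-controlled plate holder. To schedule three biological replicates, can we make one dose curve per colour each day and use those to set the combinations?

Heating by the LEDs is the common worry, and your temperature control deals with it. What catches my eye is an intermediate repressor sharing a cell with another circuit. Such a protein can lower expression from genes outside its designed wiring, making a calibration depend on the neighbour's state. A red-activated cI inverter can do this to a blue partner, for unknown reasons, when cI is high and its own output is off.

That requires a susceptible pairing, however, and yours is the other arrangement. An inverter-free red circuit works independently beside the inverted blue one, and you are keeping the constructs and conditions for which that holds. Go ahead with one curve per colour on each of three days, starting from separate colonies. Include zero light, subtract background, divide by OD, and read your combined settings from those curves.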